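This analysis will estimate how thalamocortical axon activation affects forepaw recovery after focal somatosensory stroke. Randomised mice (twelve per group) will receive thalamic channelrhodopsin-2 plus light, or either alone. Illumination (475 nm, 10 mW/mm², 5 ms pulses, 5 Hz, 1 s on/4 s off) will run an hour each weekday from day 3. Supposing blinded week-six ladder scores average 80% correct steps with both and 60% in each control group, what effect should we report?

The main alternative to consider is that illumination improves recovery through blood flow. Light could warm the cortex or dilate vessels directly, but your pulses are on for only 0.5% of each session, giving an average irradiance of 0.05 mW/mm². Heating should be negligible, and the light-only group shares any direct vascular effect. For light alone to explain the benefit, that group would have to improve too, yet it scores the same as the unilluminated channelrhodopsin group.

Evoked activity could also raise local perfusion through normal neurovascular coupling. That would be a consequence of activating the axons, so it belongs within the effect you are estimating. It would matter only if you claimed a purely synaptic mechanism. A major contribution from rescuing ischaemic tissue is also unlikely, because a focal infarct is largely established by day 3.

I would report that optogenetic activation of thalamocortical axons improved week-six ladder performance by 20 percentage points, from 60% to 80% correct steps, relative to either control. Equivalently, incorrect steps were halved, from 40% to 20%. Give the confidence interval for each contrast from the mouse-level scores, since the means alone cannot supply it. Randomisation, blinding and the agreement between the two controls support a causal reading for this stimulation regimen, while leaving open how the activation produces the benefit.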